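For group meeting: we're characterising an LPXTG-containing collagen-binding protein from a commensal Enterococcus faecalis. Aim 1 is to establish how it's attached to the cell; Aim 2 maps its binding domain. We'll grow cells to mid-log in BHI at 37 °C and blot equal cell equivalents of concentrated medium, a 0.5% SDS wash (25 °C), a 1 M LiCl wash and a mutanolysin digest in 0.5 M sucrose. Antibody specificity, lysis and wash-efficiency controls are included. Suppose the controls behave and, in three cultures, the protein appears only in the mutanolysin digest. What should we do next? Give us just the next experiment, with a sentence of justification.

We need to decide how much of Aim 1 this pattern would settle. A protein held by charge should come off in 1 M LiCl, and one held by ordinary hydrophobic interactions should be at least partly extracted by SDS. With the wash controls working and nothing in the medium, loose surface association looks unlikely. Cytoplasmic contamination is also a poor explanation, given the sucrose support and a clean lysis control.

Mutanolysin, though, dismantles the whole wall. It frees proteins covalently joined to peptidoglycan, along with anything caged within it or tightly bound to its associated polymers. SDS at 25 °C can leave stable proteins folded, so a strong noncovalent interaction might survive both washes. The LPXTG motif makes sortase anchoring much the likeliest explanation, but our fractions haven't yet connected retention to that motif.

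We could boil isolated walls in SDS before digesting them, which would strengthen the case for a covalent bond while leaving its origin untested. Deleting sortase A gets closer to mechanism, but it also displaces many other surface proteins, including any partner that might be holding ours. Changing the motif itself avoids that ambiguity. A protein retained through a separate binding domain should stay put, whereas a sortase substrate should lose its wall linkage. Because the uncleaved hydrophobic tail can hold the mutant in the membrane, we shouldn't require it to appear in the medium, and should keep the protoplast pellet so that relocation isn't mistaken for lost expression.

Our next experiment is to repeat the fractionation, including that pellet, with an otherwise identical strain whose LPXTG motif is scrambled, alongside wild type. We think it very likely that the protein is sortase-anchored, and a shift out of the wall digest would tie its attachment to the sorting motif, which is the answer Aim 1 asks for.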